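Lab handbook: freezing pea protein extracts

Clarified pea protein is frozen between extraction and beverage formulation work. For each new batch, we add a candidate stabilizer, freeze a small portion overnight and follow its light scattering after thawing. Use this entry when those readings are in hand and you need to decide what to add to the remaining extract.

1. Treat recovery as unknown, because flat scattering can mean that existing aggregates merely stopped growing.
2. Freeze a dose series, because low doses help only some proteins. Take sugars, polyols and cyclodextrin from well below 1 mM to tens or hundreds of millimolar. Keep polysorbate 80 around 0.2–0.8 mM.
3. Thaw, centrifuge and calculate 1 − A/A₀ from supernatant protein absorbance (A) and never-frozen extract (A₀), because this measures precipitation.
4. Select the additive and dose giving zero loss, because scattering can rank candidates differently.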